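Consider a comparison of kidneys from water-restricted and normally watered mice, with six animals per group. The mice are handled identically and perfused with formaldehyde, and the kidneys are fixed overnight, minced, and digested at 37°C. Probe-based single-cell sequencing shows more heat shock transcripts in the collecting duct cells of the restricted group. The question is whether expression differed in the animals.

A cell can add transcripts during digestion only while its transcription machinery works. Ignoring losses, measured RNA therefore equals starting RNA plus synthesis rate multiplied by preparation time. In living cells that rate stays above zero even on ice, which is why 4-thiouridine labeling is used to identify the added RNA.

These kidneys were fixed first, so synthesis during digestion is zero and there is nothing to label. Sum the collecting duct counts for each mouse, normalize, and run the usual differential expression test. A reliable increase reflects RNA present at fixation.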